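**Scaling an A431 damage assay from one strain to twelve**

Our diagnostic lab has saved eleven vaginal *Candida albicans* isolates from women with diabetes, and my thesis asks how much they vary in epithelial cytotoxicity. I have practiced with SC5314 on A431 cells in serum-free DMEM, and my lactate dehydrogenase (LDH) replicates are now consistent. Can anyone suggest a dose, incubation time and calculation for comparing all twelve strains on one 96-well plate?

One yeast per 100 epithelial cells for 24 hours is enough, but the bigger decision is your medium. Move the infection into RPMI-1640.

SC5314 is a misleading practice strain because it forms hyphae so easily. Most vaginal isolates get no further than yeasts or short germ tubes in serum-free DMEM. Since lysis relies on hyphae and their candidalysin, you could get an excellent control beside eleven apparently harmless isolates. RPMI supports enough filamentation to reveal differences. Keep serum out during infection, as it contributes LDH and drives even reluctant isolates into clumps of hyphae.

Start with about 5 × 10⁴ A431 cells per well, preferably in RPMI containing 10% serum. Once they are confluent, serum-starve them in RPMI overnight.

On infection day, use serum-free, phenol red-free RPMI throughout. Replace the overnight medium with 100 µL, dilute each strain to 5 × 10³ yeasts/mL, and add 100 µL per well. This supplies 500 yeasts to 5 × 10⁴ cells. Give the uninfected controls medium alone. Incubate at 37°C under 5% CO₂ for 24 hours, then centrifuge gently and measure LDH in the collected supernatants.

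With readings from the same plate, percent damage is 100 × (isolate − uninfected)/(SC5314 − uninfected). Don't be disappointed if most isolates reach only a tenth to a third of SC5314, which is normal even in RPMI.

Only a limited range of isolates underlies these conditions, and the dose may not be optimal, so rehearse with three or four of yours. Under the microscope, uninfected monolayers should remain healthy after the medium change and infected wells should contain hyphae. The isolates should also beat background reproducibly. A signal from SC5314 alone is a reason to revisit the conditions. Base your final comparison on damage measured in independent experiments, since the proportion of hyphae will not reliably give you the ranking.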